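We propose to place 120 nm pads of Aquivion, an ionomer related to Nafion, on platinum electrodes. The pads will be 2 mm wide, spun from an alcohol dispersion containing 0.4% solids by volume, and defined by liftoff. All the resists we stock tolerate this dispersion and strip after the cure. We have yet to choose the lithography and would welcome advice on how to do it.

Review. Alcohol attacking the resist is the obvious objection, but your stock is already known to withstand it. I would attend instead to how little of the applied material is solid. When a coating shrinks enormously on drying, a template sized for the final layer spends most of that time flooded. The solids then probably set across it as a connected membrane.

Here, 120 nm divided by 0.004 gives 30 µm of liquid. An ordinary 1–2 µm resist would look generous on paper, yet might leave the pads tied to the waste film and cost you electrodes at stripping.

For spun Nafion, limited experience favours 15–20 µm resist, roughly a hundred times the dry film, because deep wells leave each pad isolated. That Aquivion needs the same is only a suspicion, so write a coupon test into the proposal. Begin with 15–20 µm of a thick resist such as AZ 4620, checking solvent tolerance and stripping if it is not one you stock, and include your smallest pads. Measure thickness inside the openings, profile the edges for rims, and count lost or joined pads. If the ionomer crosses the walls, keep their height and reduce the amount applied.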